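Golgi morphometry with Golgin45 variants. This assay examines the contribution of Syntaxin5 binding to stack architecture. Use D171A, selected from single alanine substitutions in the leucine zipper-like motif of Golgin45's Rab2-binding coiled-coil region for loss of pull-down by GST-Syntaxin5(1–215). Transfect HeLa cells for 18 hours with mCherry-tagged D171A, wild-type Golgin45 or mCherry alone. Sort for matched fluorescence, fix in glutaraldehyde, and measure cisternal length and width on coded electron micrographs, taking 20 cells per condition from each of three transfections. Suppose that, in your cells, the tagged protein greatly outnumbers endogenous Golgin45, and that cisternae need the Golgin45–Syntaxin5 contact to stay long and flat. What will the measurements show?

The straightforward expectation is a dominant-negative effect. Abundant D171A should take the place of endogenous Golgin45 at Golgi binding sites and in coiled-coil complexes, leaving few molecules able to engage Syntaxin5. Because cisternae need that contact to stay long and flat, they should shorten and swell. Excess wild-type protein occupies the same sites but still supplies the contact.

The substitution lies in the Rab2-binding region, so it could conceivably disturb Rab2 binding or Golgi targeting too. A mutant that neither reached the Golgi nor associated with the endogenous protein might have no effect, while one that lost Rab2 binding might alter the stack for a second reason.

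Either outcome requires more damage than this change is likely to cause. Alanine is well tolerated in helices, and replacing one aspartate leaves the zipper's leucines in place, so the coiled coil should survive. The separate C-terminal site that binds GRASP55 is also untouched, providing another attachment to the Golgi. The Syntaxin5 pull-down does not prove that Rab2 binding is intact, but an additional defect there would not restore the missing Syntaxin5 contact. With the mutant competing for Golgin45's partners, cisternae would still lose something they need.

The straightforward expectation therefore holds. Cells expressing D171A should have shorter, wider, dilated cisternae, while those expressing wild-type Golgin45 should retain long, narrow cisternae broadly like the mCherry controls. Average the measurements within each cell and compare conditions across the three transfections, expecting length to fall and width to rise with D171A.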